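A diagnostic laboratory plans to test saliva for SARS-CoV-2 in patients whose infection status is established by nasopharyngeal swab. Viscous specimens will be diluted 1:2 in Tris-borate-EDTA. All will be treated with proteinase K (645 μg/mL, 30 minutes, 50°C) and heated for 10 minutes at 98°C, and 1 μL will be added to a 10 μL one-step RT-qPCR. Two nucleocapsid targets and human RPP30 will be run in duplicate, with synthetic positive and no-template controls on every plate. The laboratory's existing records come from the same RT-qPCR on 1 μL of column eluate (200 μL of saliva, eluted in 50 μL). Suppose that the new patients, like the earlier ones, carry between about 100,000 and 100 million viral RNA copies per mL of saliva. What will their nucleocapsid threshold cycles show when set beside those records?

Let's start with what the old records relied on, which was purified, concentrated RNA. The column turns 200 μL of saliva into 50 μL, so each reaction received up to 4 μL of saliva's worth. We now add 1 μL, or 0.5 μL for a specimen diluted in equal buffer. That costs two cycles, or three after dilution. Columns lose some RNA, though, and at roughly 50–80% recovery the gap narrows by a third of a cycle to one cycle.

We also lose the cleanup. Proteinase K and heat disable much of the troublesome protein, and the reaction dilutes the rest tenfold, so we would expect mild, variable inhibition, perhaps up to a cycle or two. Our clean synthetic control won't reveal it, although RPP30 may flag bad cases.

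Could we lose positives? At 100,000 copies per mL, we still add about 100 copies, or 50 after dilution. We would need a further loss of roughly tenfold or more before detection became unreliable, which should be uncommon.

So we expect nearly all patients to test positive, but with nucleocapsid threshold cycles roughly two later than the records, and about three later for diluted specimens. The values will overlap widely, because the viral loads span ten cycles. We should not read the shift as lower viral load in the new patients. Before pooling the data or reusing cycle cutoffs, we should run some of the same specimens both ways and measure the offset.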